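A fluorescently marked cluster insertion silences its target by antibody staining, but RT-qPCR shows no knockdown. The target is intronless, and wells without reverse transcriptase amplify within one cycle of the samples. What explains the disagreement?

Your qPCR is most likely measuring contaminating genomic DNA. A no-RT well within one cycle of the sample means that roughly half or more of the signal needs no reverse transcription, and an intronless target gives the same product from DNA and cDNA. Even complete knockdown could shift the result by only about a cycle at most, so these data don't contradict the staining.

Check the no-template wells and melt curves first. Clean water controls and the correct product in no-RT wells point to DNA in the RNA preparation. The same product in water points to amplicon or plasmid carryover, which calls for fresh reagents and a clean setup area. A lower-melting product suggests primer dimers and a redesign.

For genomic DNA, treat the RNA in solution, since on-column digestion is often incomplete. Use about 2 units of TURBO DNase for up to 10 micrograms in 50 microliters for 30 minutes at 37°C, repeat with fresh enzyme, and clean up. Run no-RT controls for every sample and aim for a gap of at least five cycles, which is about 3% background. Use three or more biological replicates and two reference genes. An intron-spanning reference assay will look clean despite contamination, so judge the cleanup with the target primers.

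If the gap stays small, the transcript may simply be scarce. Dissect the expressing tissue and select poly(A) RNA, or use single-molecule FISH, which also reveals silencing in a few cells that bulk RNA would hide.

Should clean measurements still show unchanged RNA in the cells that lose staining, translational repression becomes worth testing. Before claiming it, confirm the protein loss by western blot or blinded staining alongside siblings lacking the insertion.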